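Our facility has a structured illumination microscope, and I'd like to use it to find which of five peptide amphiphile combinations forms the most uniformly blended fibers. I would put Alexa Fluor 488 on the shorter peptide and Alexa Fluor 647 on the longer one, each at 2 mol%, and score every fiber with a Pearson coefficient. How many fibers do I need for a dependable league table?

**Accepted answer:** No fiber count settles this, since counting reduces only random error. For cationic C16 peptide amphiphiles in TIRF, at 5 mol% labeling, which monomer gets Cy3 and which gets Cy5 affects the average correlation and its distribution. The effect's reach to other dyes, loadings and microscopes isn't established, so yours can't be presumed safe.

If you want to rank from images, also put 647 on the shorter peptide and 488 on the longer. Prepare both versions of all five combinations independently several times, in parallel. A gap between versions that clearly exceeds the variation among repeat preparation means shows that assignment matters. Averaging the versions cancels only equal and opposite biases.

I would build the table without dyes. Premix, assemble fully, and compare circular dichroism near 220 nm with the composition-weighted pure signals, across ratios at fixed total concentration. Also dilute concentrated pure and equimolar fibers into D2O, verify that they persist, and track each peptide's fully deuterated fraction by mass. Nonadditive CD and converging exchange kinetics each suggest mixing. Rank qualitatively on those, and book the microscope to look for blocks or separate fibers.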